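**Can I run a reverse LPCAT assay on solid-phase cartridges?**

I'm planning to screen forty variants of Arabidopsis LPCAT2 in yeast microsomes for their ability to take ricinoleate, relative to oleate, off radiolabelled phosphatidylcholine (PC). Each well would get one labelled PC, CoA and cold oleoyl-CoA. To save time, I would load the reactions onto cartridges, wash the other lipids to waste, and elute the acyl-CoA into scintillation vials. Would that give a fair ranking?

**Best answer**

No, because your ricinoleate product would go to waste. When LPCAT2 runs backwards in yeast microsomes, released oleate is mostly acyl-CoA, but released ricinoleate is nearly all free acid, even with your cold oleoyl-CoA. That is probably the work of yeast thioesterases acting during the incubation. Any cleanup that keeps only acyl-CoA will make the wild-type enzyme's favourite group look almost unused, and you would be ranking variants on traces.

You need two numbers per well. Extract with acetic acid and chloroform/methanol, run the chloroform phase on TLC, and count the free acid band. Don't count that phase whole, since it also holds your unreacted PC. For acyl-CoA, wash the aqueous phase and protein with chloroform, then saponify, acidify, extract, separate and count the fatty acids.

Add the two numbers, for oleate as well as ricinoleate, and subtract the matching total from empty-vector wells. Then divide ricinoleate release by oleate release. It is slower than one eluate per well, but budget for the plates and sort your forty variants on that ratio.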